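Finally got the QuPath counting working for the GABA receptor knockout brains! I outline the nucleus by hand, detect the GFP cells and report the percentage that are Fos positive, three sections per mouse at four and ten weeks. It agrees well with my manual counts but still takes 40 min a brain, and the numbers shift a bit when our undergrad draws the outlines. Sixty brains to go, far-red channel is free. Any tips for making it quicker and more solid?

The biggest gain will come from replacing freehand outlines. Register sections to the Allen atlas with ABBA, import the regions into QuPath, and run your detection and Fos classifier as one script using "Run for project". For a small nucleus or cropped images, a fixed template placed on DAPI landmarks is often quicker. Either way, define boundaries with GFP and Fos hidden and filenames blinded.

I'd use far-red for NeuN, or HuC/D if your nucleus stains poorly for NeuN. It helps with boundaries and checks something your percentage can't show. Prolonged loss of inhibition can kill neurons, so the ten-week value might describe only the survivors. Export GFP counts, neuron counts and region area alongside percent Fos, and compare both time points with controls. If GFP counts and neurons fall, add Iba1 or GFAP on spare sections. Trace the real area in a few brains too, since registration and templates can hide shrinkage.

Before doing all sixty, have both of you run the same five brains, spanning groups and ages. If your disagreement is small relative to the effect you care about, lock the settings. Keep exposure constant, mix groups within staining batches, match section levels and treat each mouse as one observation. Then batch overnight and spend a few minutes per brain checking overlays for folds and misalignment.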